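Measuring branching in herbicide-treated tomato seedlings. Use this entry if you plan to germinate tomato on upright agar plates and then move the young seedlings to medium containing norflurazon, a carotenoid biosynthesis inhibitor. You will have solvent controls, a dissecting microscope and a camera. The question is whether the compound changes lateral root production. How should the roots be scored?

Most people would begin with laterals per centimetre of whole root, then check totals if the treated roots were short. However, every transferred root includes tissue formed before and during exposure, and the two can respond differently. In young Arabidopsis moved to fluridone, emerged laterals can increase on the older part and decrease on the newer part. Totals can hide this, and scoring only new growth misses the increase. For tomato on norflurazon, that split is a risk to check, and higher density could be entirely a length effect.

1. Assign seedlings of similar age and root length to inhibitor and solvent plates, and move both groups. This keeps starting tissue and handling comparable.
2. Immediately mark each root tip's position on the back of the plate. This step matters most, because it takes only minutes and preserves a boundary you cannot reliably find later.
3. Score both groups after the same interval. Four days is the Arabidopsis starting point, so check that your controls have laterals to count by then.
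4. Count emerged laterals above and below each mark, and measure both lengths from a photograph with a scale. Separate entries can always be summed afterwards.
5. Compare upper zones between treatments. A larger count here cannot be produced by a smaller denominator.
6. Compare lower zones with their lengths in view, since fewer laterals may partly reflect less root.
7. If you intend to claim extra initiation, use 12 to 15 seedlings per treatment and count on days four and seven, adjusting for tomato's growth if needed. Controls that catch up above the mark suggest faster emergence. Count primordia in cleared roots before making the claim.

If both zones move in the same direction, totals are an adequate summary. If they diverge, report each on its own.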